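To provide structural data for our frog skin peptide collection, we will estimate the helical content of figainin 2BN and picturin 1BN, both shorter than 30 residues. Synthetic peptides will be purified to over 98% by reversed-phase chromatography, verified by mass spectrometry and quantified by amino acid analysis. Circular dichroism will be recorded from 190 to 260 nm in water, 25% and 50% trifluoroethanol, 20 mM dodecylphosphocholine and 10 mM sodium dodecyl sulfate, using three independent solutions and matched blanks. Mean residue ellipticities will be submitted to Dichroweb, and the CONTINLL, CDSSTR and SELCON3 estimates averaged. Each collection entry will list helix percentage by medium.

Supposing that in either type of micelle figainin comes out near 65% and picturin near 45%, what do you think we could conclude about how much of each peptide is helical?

You could conclude that, in micelles, figainin 2BN is roughly two-thirds helical and picturin 1BN a little under half, with figainin clearly the more helical. These are averages over residues and molecules, and are suitable for the collection as CD estimates.

The choice of algorithm does affect the number, particularly because the reference sets are built from proteins. However, helix is the structure CD measures best, with a strong positive band near 192 nm and minima near 208 and 222 nm, all within your range. For substantially helical spectra, these programs usually agree to within roughly five to ten percentage points. They also tend to shift similar spectra in the same direction, so averaging the same three for both peptides is very unlikely to create a 20-point gap.

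Amino acid analysis secures the concentration on which the ellipticity scale depends, and agreement between the two detergents shows that the result is not peculiar to one headgroup. List about 65% and 45% under each micelle type, with the replicate spread.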